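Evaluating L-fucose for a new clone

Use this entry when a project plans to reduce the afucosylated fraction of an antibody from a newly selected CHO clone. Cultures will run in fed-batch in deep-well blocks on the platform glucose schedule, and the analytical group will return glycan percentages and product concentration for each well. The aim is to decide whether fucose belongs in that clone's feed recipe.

1. Run replicated glucose-only, fucose-bolus and replacement wells together. Fucose can seem ineffective on top of full glucose yet work as a replacement. Outcomes vary by lab, so check your clone.
2. For replacement, exchange 66.6% of each glucose feed for fucose, noting mass or moles. Include twofold lower fractions, because less may suffice.
3. Read titer beside glycans, because high fucose lowers yield.
4. Keep a successful bolus. Otherwise, adopt the lowest useful fraction with acceptable titer, dropping fucose only when both regimens fail.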